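A fragment of the protein Alix grips the viral protein Gag at two places. A mutation can break one grip, yet the pair still come down together in a binding test, because the other holds.

I also read that certain inhibitors slow mouse blood stem cell expansion in a synthetic polymer medium but not in an albumin one, where cytokines possibly replace the blocked signal. Both readouts can conceal a loss behind whatever remains.

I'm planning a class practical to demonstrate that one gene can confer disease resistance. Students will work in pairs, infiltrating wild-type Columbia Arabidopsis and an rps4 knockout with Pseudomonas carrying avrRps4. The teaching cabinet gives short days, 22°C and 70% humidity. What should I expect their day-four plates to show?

They will delete one contributor and see only the total, which hardly moves if another fills in. Columbia's backup resistance, partly from SNC1, corresponds to the second grip, and like the medium's effect it depends on the surroundings. The plates may well match, teaching everyone that RPS4 does nothing.

The useful fact is that this knockout can be resistant at 22°C but fully susceptible at 24°C, while wild type holds at both. Since reports differ between labs, I'll rehearse at both temperatures with empty-vector controls and a logger among the leaves. If the genotypes separate at 24°C, I'll grow and infect the class plants there.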